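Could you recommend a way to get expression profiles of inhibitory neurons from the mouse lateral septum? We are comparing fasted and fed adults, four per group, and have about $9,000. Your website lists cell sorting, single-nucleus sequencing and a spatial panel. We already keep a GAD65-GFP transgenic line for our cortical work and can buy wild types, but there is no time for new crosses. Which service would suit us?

I would choose single-nucleus sequencing on purchased wild types. Lateral septal neurons are overwhelmingly GABAergic, so a careful dissection provides most of the enrichment you need, and you can identify inhibitory cells afterwards by Gad1, Gad2 and Slc32a1. It also resolves subtypes, which matters because fasting may affect only a few.

I would avoid relying on your GAD65-GFP line. Such transgenics can label only a subset of inhibitory neurons, and that subset can change between regions. Coverage in cortex does not establish coverage in septum, so sorting could give you a biased sample.

Use eight mice matched for age and sex, acclimated for at least a week. An overnight fast of about 16 hours is common. Collect both groups at the same time of day, dissect from chilled coronal slices at roughly 1.2 to 0.1 mm anterior to bregma, avoiding striatum and medial septum, and snap freeze. Practice the nuclei preparation on spare tissue first.

Aim for about 5,000 nuclei per mouse at 25,000 to 30,000 reads each, with both groups in every processing batch. Keep each animal identifiable and compare counts summed per mouse within each cell type, since the mice are your replicates. Four per group will mainly detect moderate to large changes in the commoner subtypes.

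Cost is the main constraint. Eight separate libraries could exceed $9,000, so request a quote that includes sequencing, with samples barcoded and multiplexed into one or two runs. If that is still too much, bulk RNA sequencing of septal punches keeps all eight replicates cheaply, though it mixes neurons with glia and loses subtype information.

Sorting becomes attractive if you specifically want the GFP-labeled population and have checked it against Gad1 and Gad2 in situ hybridization in septum. Compare density and position as well as overlap, since sparse or oddly placed green cells may be a distinct subtype even if all are GABAergic. The spatial panel is better as a follow-up for locating your hits, because it measures only the genes on the panel.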